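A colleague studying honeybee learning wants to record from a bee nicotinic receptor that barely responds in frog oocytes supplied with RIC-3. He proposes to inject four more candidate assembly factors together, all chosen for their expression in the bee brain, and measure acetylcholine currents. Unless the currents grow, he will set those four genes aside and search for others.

A negative result could make him abandon a useful gene. With the nematode receptor Brugia malayi ACR-16, NRA-2 added to RIC-3 produces a weak response that shrinks or disappears when NRA-2 is pooled with other helpers. This is not established for bee receptors, and some receptors need combinations, so he should check both possibilities.

Using one oocyte batch and one recording day, he should compare receptor plus RIC-3 alone, with each factor, and with all four, beside a working relative. I would approve that version, retaining all four only if together they at least equal the best single factor.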